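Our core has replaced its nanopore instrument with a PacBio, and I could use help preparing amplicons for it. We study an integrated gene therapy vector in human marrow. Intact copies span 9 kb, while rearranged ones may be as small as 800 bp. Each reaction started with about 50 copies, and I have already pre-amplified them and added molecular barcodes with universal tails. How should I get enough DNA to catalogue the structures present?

Run four ten-cycle LongAmp rounds with universal primers, extending for ten minutes at 65°C. Between rounds, purify with 1.0× beads, elute in 30 µl, and carry 10 µl into fresh mix.

Forty uninterrupted cycles may yield too little, while sorting by size first wastes scarce molecules. Compounding guessed efficiencies predicts that small products will take over, but with purified rounds you should expect bands up to full length, whichever sequencer follows. Renewed reagents and artifact removal are the likely, unproven reasons. Fractionate only if long forms detected by limiting dilution are missing.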